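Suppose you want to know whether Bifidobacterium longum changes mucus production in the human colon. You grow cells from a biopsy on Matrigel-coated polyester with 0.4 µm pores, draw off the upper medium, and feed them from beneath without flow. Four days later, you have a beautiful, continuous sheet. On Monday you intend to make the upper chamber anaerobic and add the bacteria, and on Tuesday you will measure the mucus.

By Tuesday, most of that sheet could be dead or gone. This support works in air, but anaerobic conditions damage the monolayer, and even friendly bacteria worsen it. Bigger pores alone won't help, because the cells never reach confluence. Instead, activate 8 µm polyester with plasma, aminosilane, and glutaraldehyde, gel collagen I on it, and dry that into an anchored film about 5 µm thick. Your Matrigel goes on top. The evidence is still narrow, so rehearse the whole exposure on both supports and inspect every membrane from edge to edge.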